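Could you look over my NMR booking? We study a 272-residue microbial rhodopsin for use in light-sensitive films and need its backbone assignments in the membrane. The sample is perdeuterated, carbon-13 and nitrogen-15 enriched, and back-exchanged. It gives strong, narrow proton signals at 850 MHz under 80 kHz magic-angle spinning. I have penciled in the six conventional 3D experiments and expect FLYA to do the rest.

Add one complete linking pair before you confirm. With 272 residues, those six may leave three quarters unassigned, probably because even narrow amide peaks coincide and carbon matches become ambiguous. A pair can roughly double the assigned portion, and returns diminish quickly afterward.

Take (H)CANH first and time the longer experiments with quick trials. If your signal holds up, choose 4D (H)COCANH with (H)(CO)CACONH, which link residues through CO and CA together. Nonuniform sampling can shorten them. The other good choice is 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which link through nitrogen.

Describe all eight experiments to FLYA, set proton and heteronuclear tolerances to 0.07 and 0.4 ppm, and retain shifts with at least 80% consensus over ten runs. Examine each resulting stretch in the spectra yourself.

These expectations are poorly established for helical proteins, so recalculate with fewer peak lists to find where coverage saturates, then proceed manually. Neither pair will reveal core amides that never exchanged their deuterium.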